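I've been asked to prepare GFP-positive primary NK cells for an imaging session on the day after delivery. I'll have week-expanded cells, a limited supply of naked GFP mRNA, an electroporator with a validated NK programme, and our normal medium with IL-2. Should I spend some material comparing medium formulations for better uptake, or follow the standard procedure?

Fading expression is what people usually warn about with mRNA, but I only need it to last a day. What catches my eye is scarce cargo going into difficult cells in a default liquid. Where entry relies on particles meeting receptors, that liquid can restrict the yield. BaEV-enveloped lentivectors transduce NK cells several times better when methylcellulose brings the medium to 3 centipoise, maybe because contact lasts longer.

That effect appears to need an envelope and its matching receptor, however, and my RNA has no envelope. It enters through membranes opened by an electric pulse, so there is no receptor-binding step for thicker medium to assist. I'll follow the standard procedure, pulsing in the recommended buffer, recovering the cells in warm normal medium, and checking fluorescence and viability before imaging.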